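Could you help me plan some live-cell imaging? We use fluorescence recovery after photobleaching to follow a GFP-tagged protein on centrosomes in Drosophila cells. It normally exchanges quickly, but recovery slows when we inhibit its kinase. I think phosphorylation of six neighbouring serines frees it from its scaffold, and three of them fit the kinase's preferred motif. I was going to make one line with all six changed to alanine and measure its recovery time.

Make a line lacking just the three motif serines now, along with overlapping pairs of them and your six-site line. Photobleaching reports exchange whatever its cause, so six alanines could weaken scaffold binding and give normal recovery without any phosphorylation. A subset may keep its hold and reveal the block. Image them all beside wild type at matched expression, and follow the slowest to exchange. This concern extrapolates from one yeast protein, so check it directly: if a subset lingers while the six-site protein exchanges quickly even under inhibitor, bypass is likely.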